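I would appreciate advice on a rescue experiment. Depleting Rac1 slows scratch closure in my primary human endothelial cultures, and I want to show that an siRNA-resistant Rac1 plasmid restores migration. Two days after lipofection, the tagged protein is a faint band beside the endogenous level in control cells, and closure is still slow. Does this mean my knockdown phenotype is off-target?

You cannot tell with so little rescue protein. The cells' antiviral response to plasmid probably holds expression down, and raising the dose helps inconsistently. Transfect 2.5 µg DNA per million cells in supplemented medium, adding 5 µM MRT67307 to inhibit TBK1/IKKε. Replace the complexes after four hours with medium that still contains 5 µM inhibitor. Wash at 24 hours, then scratch a day later, with identically treated vector controls. Protein should rise about four- to fivefold, but the fraction of cells expressing is not established, so count tag-positive cells before judging rescue.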